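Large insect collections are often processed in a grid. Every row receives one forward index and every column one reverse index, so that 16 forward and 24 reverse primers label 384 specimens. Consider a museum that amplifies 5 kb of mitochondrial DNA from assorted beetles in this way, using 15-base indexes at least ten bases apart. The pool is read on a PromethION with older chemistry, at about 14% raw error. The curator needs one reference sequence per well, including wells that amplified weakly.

An index is read as inaccurately as the rest of the molecule. Some copies carry many errors, indels make distinct tags resemble each other, and nearby sequence can pass for a tag. In a grid, one mistaken index sends a read to another occupied well. Allowing four edits therefore fills weak wells partly with other beetles, and mean consensus error can grow about tenfold despite polishing.

Accept a read only when both indexes match within two edits, setting primer tolerance independently. Filter by length and quality. Plan for at least 100 surviving reads per well, with 30 as the floor. Below that floor, try three edits, and then resequence. Cluster each well's reads to detect mixed taxa before building and polishing its consensus.

To establish sufficient depth, repeatedly subsample a few rich wells and find where error against independent references stops falling. The edit limits rest on limited evidence, so leave some index pairs unused, try several tolerances, and stay below the one at which their share of reads jumps.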